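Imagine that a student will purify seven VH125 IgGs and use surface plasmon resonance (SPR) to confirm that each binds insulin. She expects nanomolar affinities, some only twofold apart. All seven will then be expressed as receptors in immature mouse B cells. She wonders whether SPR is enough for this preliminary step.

**1. When can SPR mislead someone building a B cell model?**

It can mislead when close rankings eliminate candidates. An anti-insulin IgG that seems twofold weaker can hold antigen roughly tenfold longer as a receptor on cells.

**2. Could a swapped order cost her a useful clone?**

It could not, because all seven proceed whatever their rank. She is asking only whether each IgG binds.

**3. What should she do?**

She should run ordinary SPR with a nonbinding control, confirm concentration-dependent binding after reference subtraction, and express all seven as intended.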